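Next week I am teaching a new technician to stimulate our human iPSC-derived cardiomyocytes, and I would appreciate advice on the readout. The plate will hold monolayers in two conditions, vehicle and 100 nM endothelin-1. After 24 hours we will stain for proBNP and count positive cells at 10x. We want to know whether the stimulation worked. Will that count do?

It will. Such counts become unsafe when they are used to dismiss test compounds, since moderate increases in NPPA or NPPB transcripts can escape them. Your only treatment is a strong dose of endothelin-1, which proBNP staining detects.

Stain and image replicate wells of both conditions identically, apply one positivity threshold, and divide positive cells by total cells in each well. Cell area need not increase, so do not require it to. If the positive share rises clearly above vehicle, record the stimulation as successful and carry on.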